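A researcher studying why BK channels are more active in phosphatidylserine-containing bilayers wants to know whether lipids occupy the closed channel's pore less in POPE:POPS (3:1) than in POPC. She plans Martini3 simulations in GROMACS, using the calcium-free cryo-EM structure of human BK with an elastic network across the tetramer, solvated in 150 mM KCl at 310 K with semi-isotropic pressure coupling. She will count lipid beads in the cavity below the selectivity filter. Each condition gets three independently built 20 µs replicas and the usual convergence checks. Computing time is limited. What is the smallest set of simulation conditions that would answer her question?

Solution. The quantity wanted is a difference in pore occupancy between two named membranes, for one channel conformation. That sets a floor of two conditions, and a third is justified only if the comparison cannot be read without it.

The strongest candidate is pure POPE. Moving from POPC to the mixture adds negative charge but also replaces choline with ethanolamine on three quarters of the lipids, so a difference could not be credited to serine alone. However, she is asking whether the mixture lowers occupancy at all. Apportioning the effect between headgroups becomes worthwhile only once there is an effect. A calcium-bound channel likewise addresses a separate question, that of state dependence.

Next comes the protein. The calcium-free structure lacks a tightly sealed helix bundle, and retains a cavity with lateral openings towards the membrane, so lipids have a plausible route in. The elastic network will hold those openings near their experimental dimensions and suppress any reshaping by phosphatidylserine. Could it also lock in the cavity's starting water? Lipids compete with water for that space, so a pore unable to dry might compare the membranes differently. First principles won't say whether it does. Evidence from computational experiments, so far sparse, indicates that closed BK tends to dewet atomistically but can stay wet in Martini3 with a network. Lower occupancy in POPE:POPS can appear in the wet pore, then practically vanish when water is excluded and more lipid enters.

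To cover that risk, she needs four conditions: POPC and POPE:POPS, each normally solvated and each with a water-only repulsive restraint keeping the cavity dry. She should verify hydration by counting cavity water, and claim a difference for the fully closed pore only if it survives drying.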